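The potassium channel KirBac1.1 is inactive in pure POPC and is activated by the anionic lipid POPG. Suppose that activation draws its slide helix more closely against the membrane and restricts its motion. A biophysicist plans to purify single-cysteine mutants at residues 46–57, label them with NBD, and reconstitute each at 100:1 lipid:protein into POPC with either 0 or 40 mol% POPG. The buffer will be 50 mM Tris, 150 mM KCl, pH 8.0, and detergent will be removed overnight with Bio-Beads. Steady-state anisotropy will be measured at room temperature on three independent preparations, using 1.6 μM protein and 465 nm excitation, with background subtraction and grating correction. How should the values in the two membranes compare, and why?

The signal begins with NBD attached to a slide-helix cysteine. Free dye should leave during purification, and detergent leaves on the Bio-Beads, along with some protein and lipid. Such losses reduce brightness but do not themselves change anisotropy, which is a ratio. The remaining vesicles can scatter and depolarise light, but 1.6 µM protein implies only about 0.16 mM lipid. With background subtraction, a misleading difference would require one preparation to be markedly more turbid, which is unlikely to dominate at this concentration.

After excitation, the dye rotates for as long as it remains excited. In the simple Perrin relation, r = r₀/(1 + τ/θ), slower rotation raises anisotropy while a longer lifetime lowers it. Closer membrane contact could shield NBD from water and lengthen its lifetime, opposing the expected rise.

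As a rough illustration, with r₀ = 0.36 and both times at 4 ns, r is 0.18. Doubling the rotational time gives 0.24, and a simultaneous 25% lifetime increase only reduces that to 0.22. Cancellation requires the lifetime to double too. That could happen at a site moving from water into lipid, but is unlikely across a helix that is already interfacial in both states.

Anisotropy should therefore be generally higher with 40 mol% POPG than in pure POPC, because the restrained helix allows less probe reorientation before emission. The increase will vary with residue orientation, and some sites may change little. Lifetime measurements would help interpret exceptions or convert the differences into quantitative mobility changes.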